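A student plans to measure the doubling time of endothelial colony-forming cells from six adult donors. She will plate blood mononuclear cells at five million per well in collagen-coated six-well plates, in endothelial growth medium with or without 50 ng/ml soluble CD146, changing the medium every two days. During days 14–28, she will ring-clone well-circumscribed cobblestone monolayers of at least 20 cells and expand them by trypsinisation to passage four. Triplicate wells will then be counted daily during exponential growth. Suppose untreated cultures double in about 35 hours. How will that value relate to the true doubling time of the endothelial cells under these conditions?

The measured 35 hours should be a good estimate of the endothelial cells' true doubling time at passage four in this medium, within counting error and variation between donors.

The starting mononuclear cells are mostly leukocytes, so it is reasonable to ask whether these could affect the counts. To do so, they would have to make up a substantial fraction of the passage-four culture. Lymphocytes adhere poorly and are removed by repeated medium changes. Monocyte-derived cells attach, but they barely divide under these conditions, resist trypsinisation and do not form expanding cobblestone monolayers. Ring cloning excludes most of them, and any carried over are diluted as a small colony expands, roughly a thousandfold or more, through four passages. Even a residual 1% of non-dividing cells would lengthen the apparent doubling time by less than half an hour.

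Because she also counts during exponential growth, neither the lag after plating nor confluence distorts the slope. She can use about 35 hours as the untreated baseline for comparison with soluble CD146.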